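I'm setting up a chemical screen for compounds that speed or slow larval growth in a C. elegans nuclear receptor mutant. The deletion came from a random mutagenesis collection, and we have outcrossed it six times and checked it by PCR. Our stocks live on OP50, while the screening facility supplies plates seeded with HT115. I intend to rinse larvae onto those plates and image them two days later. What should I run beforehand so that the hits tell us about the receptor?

Run a compound-free pilot on the facility's food, with a second receptor null made by CRISPR in your wild type. HT115 alone can turn a nearly invisible background mutation into a severe delay, as it does for the copper-importer mutation in RB2355. Nobody can infer the frequency from that one stock, but such a lesion could give you hits unrelated to your receptor.

Replace the rinse with bleached eggs. Rinsed larvae bring OP50 along, and as little as 1% can disguise the problem.

Put several separately outcrossed homozygous lines, the new null and wild type on both OP50 and pure HT115. Follow three replicates of over 50 worms to mid-L4, keeping the plates for at least five days.

Use a line that matches the new null. If all your original lines lag behind it, screen with the new allele, because six outcrosses leave a mutation 5 cM away in place about three times in four. Set the imaging time from this pilot, compare compounds with vehicle in the same genotype, and confirm hits with an independent allele.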